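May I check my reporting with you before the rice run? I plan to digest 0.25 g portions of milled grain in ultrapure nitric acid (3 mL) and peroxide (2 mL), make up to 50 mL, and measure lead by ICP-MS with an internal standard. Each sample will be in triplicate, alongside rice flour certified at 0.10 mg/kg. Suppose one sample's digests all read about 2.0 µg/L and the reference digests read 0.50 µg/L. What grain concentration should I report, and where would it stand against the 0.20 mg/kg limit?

Let's work back from the flask. We have 2.0 µg/L in 0.050 L, which is 0.10 µg of lead. Dividing by 0.25 g gives 0.40 µg/g, or 0.40 mg/kg. With the same mass and volume, the reference reading of 0.50 µg/L gives 0.10 mg/kg, matching its certificate.

Could lead from the reagents or vessels be inflating the result? To bring our sample down to the limit, we would need 1.0 µg/L of contamination in each digest. That is twice the entire reading of the reference, which went through the same process, so shared contamination cannot explain the excess. Stray contamination is also unlikely to hit three digests equally. The usual digestion blanks should make only a small correction.

Could the matrix distort the signal? We would need a twofold overestimate, yet the internal standard tracks suppression and drift, and a closely matched rice material gives full recovery. Moisture is similarly minor: reference values are usually on a dry basis, but roughly 10 to 15 percent water cannot close a twofold gap.

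We should report 0.40 mg/kg lead in the milled grain as weighed, with your measurement uncertainty and a reference recovery of about 100 percent. That is twice the 0.20 mg/kg limit and a clear exceedance.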